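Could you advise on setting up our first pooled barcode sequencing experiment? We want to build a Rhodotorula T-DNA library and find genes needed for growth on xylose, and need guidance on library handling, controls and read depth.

I would follow the RB-TDNAseq approach developed for Rhodosporidium (Rhodotorula) toruloides by Coradetti and colleagues (2018, eLife). Use Agrobacterium carrying a highly diverse barcoded T-DNA pool to generate at least 100,000 transformants of a haploid strain. Pool them with minimal outgrowth and freeze single-use aliquots in 15% glycerol at −80 °C. Map barcodes to insertions once by junction sequencing, discarding ambiguous ones.

For each experiment, recover an aliquot to log phase, wash it and save time-zero pellets. Split it into defined medium with 2% xylose or 2% glucose, the control that exposes auxotrophs and generally sick mutants. Use four replicates, each with at least 200 cells per mutant, and grow for five to seven generations, for example from OD 0.05 to about 3 in 100 mL.

Amplify barcodes from about 1 µg of DNA with 20 to 25 cycles, including a no-template control. Aim for 100 reads per barcode, or 10 million per sample for 100,000 mutants. Sequence time zero first to check that the pool is even.

Calculate log2 changes from time zero, then compare xylose with glucose, favouring genes with at least three agreeing insertions. Xylitol dehydrogenase is a useful positive control. Confirm hits with targeted deletions, since T-DNA strains can carry secondary mutations, and expect to miss redundant transporters.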